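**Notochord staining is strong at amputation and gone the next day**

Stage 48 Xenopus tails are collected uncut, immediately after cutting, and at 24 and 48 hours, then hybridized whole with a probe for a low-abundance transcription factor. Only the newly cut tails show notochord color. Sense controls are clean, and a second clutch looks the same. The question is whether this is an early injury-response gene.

Most people first repeat the run with new probe and more strictly matched timing. That preserves the likely fault: reagents readily enter a severed notochord but struggle to reach an intact or healed one. Clean sense controls say nothing about penetration.

**Remedy:** Optimize on the 24- and 48-hour tails. Lengthen proteinase K to 15 minutes, trying 10 µg/mL at room temperature first and easing off if the wound epithelium or blastema frays. Give each wash in PBS with 0.2% Tween a full 10 minutes. Leave the tails in BM Purple plus levamisole for about 24 hours, stopping sooner if sense controls darken. Do not score a notochord negative after one afternoon. Include newly cut tails under both schedules, and accept overstaining under the longer one.

**Verification:** Fix uncut tadpoles, then sever their tails. Specific notochord color shows that expression predates wounding. Check any remaining disappearance by probing sections.

**Caution:** This remedy is based on qualitative experience with few genes. It can restore detection without making intensities comparable between days.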